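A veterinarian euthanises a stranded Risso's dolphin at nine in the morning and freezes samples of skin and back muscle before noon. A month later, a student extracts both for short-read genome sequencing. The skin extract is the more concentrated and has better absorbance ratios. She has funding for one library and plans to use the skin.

**1. When could choosing skin be a mistake?**

In mummified carcasses, weathered skin may give abundant but fragmented DNA, while deep muscle frozen at −20 °C without ethanol can preserve longer pieces. Evidence across labs is mixed, so compare them on a gel.

**2. Does that concern apply here?**

It does not. These tissues were frozen within three hours of death, before any weathering.

**3. What should she do?**

She should sequence the skin extract as planned, once routine electrophoresis confirms that it meets the provider's integrity requirement.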